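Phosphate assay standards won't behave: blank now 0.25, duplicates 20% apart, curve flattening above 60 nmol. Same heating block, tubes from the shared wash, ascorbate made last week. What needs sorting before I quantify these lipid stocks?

Sort the tubes first, since phosphate from the shared wash best explains both the blank and the scatter.

- Use new glass tubes, or a dedicated set washed in acid and rinsed with ultrapure water.
- Make ascorbate fresh, because oxidised reductant can limit colour at the top end.
- If flattening persists, check the molybdate and dilute a top standard with reagent blank. If that restores linearity, you were exceeding the reader's range.

Compare blanks in new and shared tubes with old and fresh ascorbate. If all stay high, replace the water, then the acid and molybdate. Remaining scatter suggests uneven heating or evaporation. Quantify once blanks are below about 0.05 and duplicates within 5%, aiming for 20 to 50 nmol per sample.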